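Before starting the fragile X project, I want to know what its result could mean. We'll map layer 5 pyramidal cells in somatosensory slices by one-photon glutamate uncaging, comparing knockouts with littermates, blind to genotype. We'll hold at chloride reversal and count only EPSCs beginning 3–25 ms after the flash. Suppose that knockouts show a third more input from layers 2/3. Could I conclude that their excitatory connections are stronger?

Direct activation of the recorded cell is the familiar objection, but our window excludes those early onsets.

What bothers me is that one trigger sets off two competing responses, and I see only the outcome. Wherever an early response can veto a later one, a larger signal may mean either more drive or a weaker veto.

The flash fires parvalbumin (PV) interneurons first, and they probably veto some presynaptic excitatory spikes. Ordinary maps thus miss a share of the input that varies between layers. Weaker PV inhibition in knockouts could produce the whole increase, and I'd wrongly credit it to connectivity.

I couldn't draw that conclusion without briefly silencing PV cells. GABA-A blockade would give epileptiform activity, so I'll cross in PV-Cre and inject Cre-dependent halorhodopsin virus 2–4 weeks before slicing. After verifying coverage and spike suppression in both genotypes, I'll map each cell with and without 593 nm light, running from 7 ms before to 60 ms after the flash. A gap that closes would point to inhibition. One that persists would support stronger excitation, although some inhibition will remain.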